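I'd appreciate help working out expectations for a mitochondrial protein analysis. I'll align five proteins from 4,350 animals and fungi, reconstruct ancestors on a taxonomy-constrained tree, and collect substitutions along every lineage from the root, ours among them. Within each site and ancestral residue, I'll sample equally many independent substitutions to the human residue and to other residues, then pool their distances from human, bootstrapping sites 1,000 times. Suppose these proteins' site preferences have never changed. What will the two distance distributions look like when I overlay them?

With unchanging preferences, a substitution's destination should not depend on its distance from human, once site and ancestral residue are fixed. Tree shape and uneven taxon sampling affect both classes alike, while equal sampling gives each site the same weight in both pools. These steps alone should not separate the curves.

Collecting substitutions along the human lineage does something extra, however. The human residue is defined by where that lineage ends, so its last substitution at any site necessarily produces that residue. Any substitutions to other residues on that path must be earlier. The human class therefore receives a guaranteed event on our own ancestry at every site that changed there. This matters little where the residue arose hundreds of times, but one event among five is a fifth of the sample, and sparse sites should be common. Matching retains this bias, and bootstrapping only measures it precisely.

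The curves should overlap broadly, but substitutions to the human residue will show an excess at short distances and a lower mean, even with constant preferences. Exclude every branch on the root-to-human path before matching, after which they should approximately coincide. Running fixed-preference simulations through the same reconstruction will measure any remaining offset.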